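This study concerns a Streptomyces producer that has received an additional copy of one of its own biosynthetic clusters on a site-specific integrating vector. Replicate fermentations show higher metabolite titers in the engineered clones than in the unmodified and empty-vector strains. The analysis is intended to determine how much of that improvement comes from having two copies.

Comparison with the empty vector mixes copy number with chromosomal position. We will therefore also delete the native cluster and install one verified copy at the integration site, then ferment independent clones of all types concurrently.

The benefit of having both copies will be estimated as two-copy titer minus relocated-copy titer. The position effect will be relocated-copy titer minus empty-vector titer.

Position may explain everything or nothing. Because prior findings are sparse and vary among laboratories, the analyst must check both differences in this strain before attributing anything to dosage.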